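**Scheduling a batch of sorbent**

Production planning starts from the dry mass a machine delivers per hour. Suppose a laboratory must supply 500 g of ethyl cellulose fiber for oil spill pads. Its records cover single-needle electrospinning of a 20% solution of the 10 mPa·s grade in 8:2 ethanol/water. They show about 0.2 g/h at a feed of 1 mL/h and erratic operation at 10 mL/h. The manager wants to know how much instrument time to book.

Dividing the order by the recorded output gives 2,500 hours, which may be a hundred times too long. The records end before spinning recovers. At 100–150 mL/h, this solution can form a steady jet from a cone drawn back inside the needle, producing porous, bead-free microfibers of better uniformity.

Establish the feed rate before booking. In a fume hood, spin downward onto a grounded collector (22 G, 15 kV, 20 cm), using a pump that tolerates the back pressure. Take ten-minute samples at 1, 10, 30, 60, 100, and 150 mL/h, persisting through erratic settings. Vacuum-dry, weigh, and image them by electron microscopy. Adopt the highest rate that reproducibly jets steadily and leaves separate, unbeaded fibers. Then calculate:

Spinning hours = required mass ÷ (6 × ten-minute dry mass).

At roughly 25 g/h, the order takes about 20 hours, plus refilling and drying. Use your own weighed output, because that figure comes from a single setup and wall losses vary. Check also that the pads can tolerate weaker mats, although oil uptake should improve.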